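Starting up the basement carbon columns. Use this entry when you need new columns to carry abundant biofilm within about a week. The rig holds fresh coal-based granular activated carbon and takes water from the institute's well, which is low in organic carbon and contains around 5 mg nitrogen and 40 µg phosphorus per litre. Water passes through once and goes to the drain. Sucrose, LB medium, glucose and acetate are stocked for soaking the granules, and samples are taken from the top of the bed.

A quick flask test would pick LB and cost you most of the early biofilm. Mineral shortage limits growth on sucrose in closed flasks of this kind of water. In the columns, sucrose gives about five times as many attached cells as LB near day eight. Continuous delivery of minerals is a possible explanation, but it has not been demonstrated.

1. Choose sucrose for this rig. Glucose and acetate are poorly retained by the carbon. Make any comparison of preloads in replicate columns at the intended flow, since flasks can reverse the ranking.
2. Wash, dry and weigh the carbon. You need the dry mass to set the solution volume and calculate uptake.
3. Add 4 mL of sterile sucrose solution per gram, at 5.9 g/L (2.5 g carbon/L). Shake for 24 hours at room temperature and 150 rpm so that the sugar adsorbs.
4. Measure dissolved organic carbon before and after loading. Uptake equals the fall in concentration × volume ÷ dry mass. A value of about 10 mg carbon per gram confirms normal loading.
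5. Shake the granules in sterile purified water for 24 hours to remove loosely held sugar.
6. Pack the column and feed it upward at 3.3 m/h, with about two minutes of contact time. Keep the outlet running to the drain, because the bed sheds extra cells for about two weeks, peaking near ten times the influent count.
7. Count attached cells on days four and eight to follow the rise. Sonicate 1 g of wet carbon in 10 mL water for 30 seconds to release them, stain with SYBR Green I, and use flow cytometry. Report counts per dry gram so that retained water does not distort comparisons.
8. Time your work to the peak, since by two months the biofilm resembles that on unloaded carbon. Book your experiment for about day eight after starting the pump.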